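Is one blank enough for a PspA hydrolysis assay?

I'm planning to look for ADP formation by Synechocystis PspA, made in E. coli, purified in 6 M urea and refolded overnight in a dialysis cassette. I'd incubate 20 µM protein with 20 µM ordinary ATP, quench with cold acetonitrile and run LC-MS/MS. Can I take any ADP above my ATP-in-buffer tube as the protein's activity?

No. PspA made that way can give small ATP and ADP signals before you add anything. With only one ATP per subunit, your product will be small too, and a tube lacking protein cannot tell you what came in with it.

Give a portion of the same batch identical treatment, leaving out ATP. Scatter buffer-only extractions among your reactions and inject them in those positions, because a clean run on another day says nothing about carryover from these samples.

Before trusting small peaks, extract buffer and two protein loads without ATP, in replicate and with fresh reagents. Queue a clean solvent blank first, these extracts next, and standards and reactions last. Spike the extracts afterward to verify trace detection, repeating with better sensitivity if necessary.

Dirty blanks mean fixing the contamination and starting again. If unspiked extracts are empty, leave that batch uncorrected. Signal that beats the blanks and climbs with load is in your preparation, whatever its origin. In that case, measure every batch and, where it matters, try subtracting its ADP per mole of protein before calculating activity.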